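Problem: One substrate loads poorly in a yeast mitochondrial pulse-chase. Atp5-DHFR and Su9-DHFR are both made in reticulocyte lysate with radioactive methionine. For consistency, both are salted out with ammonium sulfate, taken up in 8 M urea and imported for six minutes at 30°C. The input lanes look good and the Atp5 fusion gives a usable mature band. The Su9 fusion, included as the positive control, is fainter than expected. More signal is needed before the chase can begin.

Likely cause: The shared preparation does not suit both presequences. Unfolding helps the weak Atp5 fusion, but this treatment can hinder fusions with strong presequences, including Su9 and Oxa1. They probably depend on targeting factors from the lysate, which are lost during treatment.

Corrective action:

1. Make fresh Su9-DHFR and use it as untreated, undiluted lysate. This is the most important change. The Atp5 fusion can stay in urea if the aim is simply to load it.
2. Use mitochondria that retain Tom70, at about 50 µg per reaction. Give them ten minutes at 30°C in import buffer supplemented with 2 mM each of ATP and NADH.
3. Start import by adding the lysate and mixing promptly. Avoid diluting it beforehand, which risks aggregation.
4. Begin with 1% lysate by volume. Titrate both lysate and mitochondria until further increases bring no more imported label.
5. Finish the pulse by adding nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

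Verification: Support for this advice is limited to a few DHFR fusions and pulses of at least five minutes, and the mechanism for Su9 is unsettled. Run native and denatured aliquots of a single translation side by side for six minutes at 30°C. Remove external protein with 100 µg/ml proteinase K on ice for 30 minutes. Include mitochondria without membrane potential, as folded DHFR may resist digestion without being imported.

Report efficiency as (protected mature signal ÷ input signal) × (methionines in precursor ÷ methionines in mature protein). Select the preparation on its absolute protected signal, which also accounts for material lost during precipitation.

If the band remains weak: Centrifuge diluted precursor, without mitochondria, for 15 minutes at 30,000g. Substantial label in the pellet points to aggregation.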